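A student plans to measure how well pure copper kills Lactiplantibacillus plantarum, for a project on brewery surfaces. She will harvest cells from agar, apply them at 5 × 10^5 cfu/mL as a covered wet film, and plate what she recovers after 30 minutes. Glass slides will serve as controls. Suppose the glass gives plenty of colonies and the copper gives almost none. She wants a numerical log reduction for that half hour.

Such counts arise from the number of cells applied, the fraction that survives, and the share recovered and plated. When few cells go on and the surviving fraction is tiny, plates are nearly empty.

Question 1. What should she change to get a number?

She should try applying more cells. Shortening the exposure would alter the very kill that she wants to measure. The log reduction is R = log10(glass count / copper count), and at constant R every tenfold rise in inoculum brings a tenfold rise in survivors. For E. coli ATCC 8739 in wet films on 99.9% copper at 35 °C, no fall in the 30-minute R is detectable over approximately 10^5 to 10^9 cfu/mL.

Question 2. How should she go about it?

She should keep growing her cells on agar. Liquid growth makes E. coli harder to kill on copper, and a similar change in her organism could pass for protection by crowding. She can borrow a starting condition from the E. coli assay, which is 400 µL at 2 × 10^8 cfu/mL in 1/500 nutrient broth, beneath a 4 × 4 cm plastic cover, kept humid at 35 °C.

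She then divides each replicate harvest between her original density and the higher one. She exposes them together under identical conditions, each with its own glass controls, for one period short enough that both leave countable colonies. Finally, she calculates R for each.

Question 3. Is that sure to work?

No. She can rely on the arithmetic, but the steady R comes from E. coli, and even there laboratories report different outcomes. With her species the approach is only worth a try, and the paired run decides it. A difference in R beyond replicate scatter shows that density matters for her assay. If the values agree, she should take the denser suspension into the 30-minute experiment and declare the modification in her report.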